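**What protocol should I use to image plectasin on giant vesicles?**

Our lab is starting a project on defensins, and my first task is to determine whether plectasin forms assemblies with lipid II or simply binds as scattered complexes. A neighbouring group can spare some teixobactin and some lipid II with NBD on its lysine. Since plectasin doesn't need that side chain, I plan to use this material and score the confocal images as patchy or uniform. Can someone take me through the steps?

Change the probe first. In practice, lysine-labelled NBD lipid II shows no clusters with plectasin, while tail-labelled lipid II does. Your plan would lead you to report scattered complexes for a peptide that assembles.

You are right that the side chain is unnecessary for binding, and it even stays mobile in the complex. However, the backbone of the first three stem residues, lysine included, is rigid. That hints at contact, so the dye might disturb binding or assembly. Another possibility, which has not been tested, is that assemblies form and dim the dye.

1. Obtain lipid II with NBD at the far end of the isoprenyl tail. Allow time for custom synthesis.
2. Prepare DOPC giant vesicles containing 0.4 mol% of this probe.
3. Split the batch. Add plectasin to 1 µM in one chamber and leave the other untreated.
4. Collect confocal images under identical settings, and look for patches that appear with the peptide.
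5. Verify that plectasin itself assembles using a dye-free method, since the tail probe may differ somewhat from the natural lipid. You can use atomic force microscopy on membranes with 1% lipid II. Alternatively, use signal-enhanced solid-state NMR with 0.5 mol% lipid II. For that, mix equal molar amounts of nitrogen-15-labelled plectasin and separately carbon-13-labelled plectasin, and look for contacts between the two.
6. Whichever method you choose, run membranes without lipid II alongside, to see whether assembly depends on it.

Both dye-free options need specialist equipment, so contact a facility early. Your neighbours' probe is still perfectly good for their teixobactin, whose assembly it does reveal. Save it for that purpose and order the tail version for plectasin.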